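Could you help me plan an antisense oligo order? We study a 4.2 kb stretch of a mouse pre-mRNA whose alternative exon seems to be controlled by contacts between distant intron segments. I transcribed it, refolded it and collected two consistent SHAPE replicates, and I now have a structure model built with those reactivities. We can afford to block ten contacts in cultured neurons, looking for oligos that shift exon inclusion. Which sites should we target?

Widen your contact list before ordering. Your model describes the dominant refolded RNA, in which a contact that forms briefly or needs proteins may be open. SHAPE restraints then penalize it, and extra sampling or small parameter changes may not restore it.

Fold the whole sequence both with and without SHAPE, allowing any pairing distance and sampling suboptimal structures. Sort the long-range helices into shared, SHAPE-only and thermodynamics-only classes, and rank by pairing probability within each. Four, three and three targets, respectively, is a sensible but untested allocation. Keep thermodynamics-only candidates even when a strand is reactive or has a local partner.

Order oligos against each arm. Because an oligo can also displace a protein, confirm hits in a minigene by mutating each arm and then combining the mutations to restore pairing. With the contact-dependent splicing outcome expressed as a fraction of wild type, look for a double mutant clearly above both singles and their product.

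Evidence for this selection strategy is thin, so track which classes yield confirmed contacts.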